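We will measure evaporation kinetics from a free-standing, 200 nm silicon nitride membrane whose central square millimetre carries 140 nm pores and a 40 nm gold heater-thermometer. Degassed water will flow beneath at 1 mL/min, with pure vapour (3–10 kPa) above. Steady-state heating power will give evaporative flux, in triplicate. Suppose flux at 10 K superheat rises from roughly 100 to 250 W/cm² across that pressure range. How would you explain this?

Equating heater power with evaporation requires other heat paths to be small, which often fails for heaters on bulk substrates. Your fluxes correspond to 1–2.5 W. Warming the entire water stream by 10 K would take 0.7 W, but only a thin layer beneath the heated square warms appreciably. I estimate roughly tens of milliwatts into the water, and no more than a similar amount sideways through such thin nitride and gold. Those losses are nearly constant at fixed superheat, so they cannot explain a 1.5 W rise.

Kinetic analysis also assumes that you know the liquid surface temperature, which is difficult over a bulk pool. Here the menisci lie within roughly 100 nm of the thermometer, so the temperature drop should be around a kelvin or less. Capillary pressure of order a megapascal should comfortably keep these short pores supplied.

That leaves the driving force. At 3 kPa, water saturates near 24°C, and another 10 K raises its vapour pressure by about 2.4 kPa. At 10 kPa, it saturates near 46°C, and the same superheat adds about 6.4 kPa. Allowing for the small changes in molecular speed and latent heat, kinetic theory predicts a flux ratio of roughly 2.6, close to your 2.5.

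I would therefore read the rise as real evaporation limited by interfacial and Knudsen-layer kinetics. The saturation curve steepens with temperature, so the same superheat provides a larger pressure difference, with no need for a changing accommodation coefficient. Plotting mass flux divided by vapour density and sound speed against the fractional pressure difference should nearly collapse your data onto one curve.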